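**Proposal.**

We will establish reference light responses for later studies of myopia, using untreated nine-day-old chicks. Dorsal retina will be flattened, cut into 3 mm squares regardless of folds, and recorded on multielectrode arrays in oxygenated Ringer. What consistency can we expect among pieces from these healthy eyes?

**Review.** This "untreated" reference will have been freshly wounded. Living cells respond to preparation, and that response can enter the baseline unnoticed. Cotton seedlings, for instance, turn on wound-responsive genes when inoculated with the bacteria used to test their promoters.

Here, injury can ignite spreading depression, a depolarising front that suppresses retinal responses as it travels. I would expect some pieces to respond poorly, making normal retina seem weaker and more variable than it is.

The likely triggers are the corners, which experience with chick retina implicates even in raised magnesium. Please specify rounded pieces, roughly 2–3 mm across, from areas that never folded, with smaller pieces preferred to folded ones. Confirm stable responses to repeated flashes before adding any piece to the reference set.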